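A nanoparticle chemist would expect a large excess of tightly binding protein to fill every attachment site. But when those sites stand no taller than a dense polymer coating, most particles can remain bare, probably because the chains get in the way. Even excellent affinity is of little use without access. I thought of this while reading your plan.

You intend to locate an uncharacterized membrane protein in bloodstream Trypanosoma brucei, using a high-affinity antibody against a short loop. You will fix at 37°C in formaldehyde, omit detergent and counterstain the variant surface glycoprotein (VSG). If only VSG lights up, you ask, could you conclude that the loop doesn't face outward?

Your site, too, would lie below its neighbours, where a probe can miss it entirely. The loop is your attachment site and VSG your polymer, so you risk calling an external loop internal.

Fortunately, you needn't shorten the coating as a chemist would. Fixation at 37°C can abolish staining beneath VSG, probably by cross-linking it shut, and Triton won't reopen it. Cold fixation reveals some such proteins, though yours needs testing. Chill the cells with five volumes of ice-cold buffer containing glucose, wash at 4°C, then fix in 3% paraformaldehyde at 0°C for 10 minutes. Compare both temperatures, with and without 0.1% Triton, before assigning the loop a side.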